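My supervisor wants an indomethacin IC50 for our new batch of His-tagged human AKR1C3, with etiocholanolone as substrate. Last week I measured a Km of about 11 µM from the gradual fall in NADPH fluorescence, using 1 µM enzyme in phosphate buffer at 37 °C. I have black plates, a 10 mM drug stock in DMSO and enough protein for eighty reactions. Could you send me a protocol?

Spend that protein on stopped reactions, and quantify the product by GC-MS.

Although fluorescence gave you a Km, the inhibited slopes will be much smaller, and indomethacin quenches the signal. Blanks can drop faster than complete mixtures, so corrected activities may range from negative to well over 100%. Recalibrating NADPH at each drug concentration cannot rescue a negative net rate. Nor can you add much enzyme, since 1 µM already approaches the expected IC50 of a few micromolar.

1. Check that you obtain only 5β-androstane-3α,17β-diol, and that it builds up linearly for about 1000 seconds.
2. Mix 1 µM enzyme, 12 µM NADPH and 0.1–100 µM indomethacin at pH 7.4, in triplicate. Add uninhibited controls and drug-containing blanks without enzyme, keeping DMSO equal throughout.
3. After three minutes at 37 °C, start with 7 µM etiocholanolone.
4. At 1000 seconds, add 200 µL cold acetonitrile. You can pause here by storing samples at −20 °C.
5. Spike with methyltestosterone as internal standard and pellet the protein. Dilute the supernatant with 1 mL buffer, then extract into 5 mL tert-butyl methyl ether.
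6. Evaporate the ether and derivatise in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) at 75 °C for 30 minutes.
7. Inject onto a nonpolar column. Substrate and diol elute close together, so confirm their separation.
8. Convert diol/internal-standard area ratios to concentrations using authentic diol and a 1/x-weighted calibration. Quantify only peaks with signal-to-noise of 10 or more, and make sure the blanks have no diol.
9. Take v = [diol]/time and activity = 100 × v/v₀, with v₀ from the uninhibited controls. Fit activity = 100/[1 + ([I]/IC50)^h], letting the slope factor h vary.

Experience with this problem is limited, and I cannot say whether more elaborate optical corrections would help. You can judge your own reader by logging fluorescence during the incubation and comparing it with the diol from those very wells.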